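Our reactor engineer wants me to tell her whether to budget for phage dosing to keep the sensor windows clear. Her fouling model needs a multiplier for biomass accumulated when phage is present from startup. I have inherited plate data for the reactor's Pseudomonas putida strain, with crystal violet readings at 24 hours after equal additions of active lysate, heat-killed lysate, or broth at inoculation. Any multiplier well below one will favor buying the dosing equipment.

Each reading comes from dye held by whatever accumulated in a well, including any response to the liquid added. Heat-killed lysate can encourage that accumulation even though it infects nothing. Her undosed reactor will contain no lysate, so the broth wells are the ones that represent it.

I will therefore subtract blanks and calculate the multiplier as mean active divided by mean broth within each independent run. She will get the average and its uncertainty.

Would the other denominator really change her decision? Suppose active lysate multiplied biomass by 1.2 and killed lysate by 1.6. Dividing one by the other would give 0.75, and she might buy equipment to cut fouling by a quarter when dosing actually adds a fifth.

I cannot assume our lysate behaves that way, since results elsewhere are mixed. I will calculate killed divided by broth, see whether it departs from one, and list it as a separate treatment outside her model. I will also tell her that the multiplier describes the whole preparation in static wells and needs confirming under flow.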